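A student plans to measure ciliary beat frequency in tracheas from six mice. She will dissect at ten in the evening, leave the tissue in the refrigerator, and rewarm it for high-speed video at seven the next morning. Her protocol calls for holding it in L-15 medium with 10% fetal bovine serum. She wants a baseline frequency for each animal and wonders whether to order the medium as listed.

**When is complete medium an unnecessary expense?**

It is unnecessary for frequency measurements on fresh mouse trachea kept at 37.5 °C for up to twelve hours. Preliminary evidence supports a small, static bath of sodium chloride, potassium chloride and glucose there, although beating stops in plain saline.

**Which detail decides her case?**

Her tissue will spend nine hours refrigerated. L-15 with serum preserves motility through that wait, whereas glucose-free salts do not, and the evidence for salts with glucose covers only warm storage.

**What should she do?**

She should order the L-15 and serum and follow her protocol.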